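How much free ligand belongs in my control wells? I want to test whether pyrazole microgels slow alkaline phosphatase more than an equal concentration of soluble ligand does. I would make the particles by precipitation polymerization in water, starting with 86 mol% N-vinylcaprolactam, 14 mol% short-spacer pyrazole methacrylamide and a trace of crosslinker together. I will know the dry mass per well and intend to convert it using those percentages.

The short spacer matters here. In aqueous batch polymerization with N-vinylcaprolactam, such methacrylamides reach up to roughly double their feed fraction, and at worst form pure comonomer particles at 15 mol%. Your control would be underdosed.

Run proton NMR on weighed, dialyzed, dried particles in deuterated chloroform with a known amount of benzyl benzoate. Divide an isolated ligand peak's integral per proton by the standard's, then multiply by the standard's moles. Dose your controls from the resulting ligand content per milligram. If it is too high, remake the particles with the long-spacer methacrylate BPMA-L, which follows its feed at 5–15 mol%.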